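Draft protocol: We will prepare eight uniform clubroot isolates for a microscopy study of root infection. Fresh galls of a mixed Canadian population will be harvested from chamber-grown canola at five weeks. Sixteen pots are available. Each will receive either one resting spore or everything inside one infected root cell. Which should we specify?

Comments: The second inoculum is larger, but comes from a single enclosed site. Where few founders fill such a site, numbers can rise with little gain in variety.

One genotype probably dominates each root cell, so rejecting its contents as mixed would sacrifice isolates needlessly. Sixteen single spores would typically give two or fewer. Intact, washed cells infect most pots and usually yield nearly pure isolates, suitable after verification for imaging or resistance tests. Specify cells.

1. Reserve parental tissue, and digest the remainder with 1% cellulase and 0.5% pectolyase for 90 minutes.
2. Pick cells without leaks or internal boundaries, and wash away all free spores.
3. Vortex each gently with beads in 100 µL of water for about 12 minutes.
4. Inoculate three six-day-old susceptible seedlings per pot, and harvest after five weeks.
5. Sequence parent and isolates to at least 40×, accepting isolates with about 1% mixed SNPs or less.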